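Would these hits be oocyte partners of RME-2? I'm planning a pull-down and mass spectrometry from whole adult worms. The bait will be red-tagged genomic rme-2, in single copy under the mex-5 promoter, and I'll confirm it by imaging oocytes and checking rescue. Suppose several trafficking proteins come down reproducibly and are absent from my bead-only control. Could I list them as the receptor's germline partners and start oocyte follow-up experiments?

They would be candidate partners of your bait, but you couldn't yet assign them to the germline. This kind of rme-2 construct can give signal in the intestine as well. A whole-worm lysate pools bait from every tissue that contains it, and neither bead controls nor rescue will tell you which tissue a hit came from.

Settle where the bait is before you grow the large cultures.

1. Raise transgenic and untagged worms to the age you intend to harvest. Image whole animals with identical settings, in red and one other channel. Oocyte close-ups would miss the problem.

2. Compare gut cells away from the gonad. Gut granules autofluoresce, so matching brightness and pattern can be treated as background. A clear excess in red alone means that the tag is in the gut and your hits could include intestinal proteins.

3. If you need to know where that bait was made, look for transgene RNA in the intestine. Fluorescence alone won't answer that, and it doesn't show that endogenous RME-2 is in the gut either.

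4. To remove real gut signal, first try rme-2 cDNA with synthetic introns at the same locus. Putative GATA sites in the native introns might be switching on gut expression, but the cause isn't established.

5. Image the new strain the same way. A gut that falls to control levels while the germline stays as bright implicates the native introns. If the signal remains, examine the promoter, other retained sequence, the insertion site and protein arriving from the germline.

6. Confirm that the new bait still rescues the mutant.

Run the pull-down with a strain that rescues and has no gut signal above the untagged control, and choose your oocyte follow-ups from that list.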